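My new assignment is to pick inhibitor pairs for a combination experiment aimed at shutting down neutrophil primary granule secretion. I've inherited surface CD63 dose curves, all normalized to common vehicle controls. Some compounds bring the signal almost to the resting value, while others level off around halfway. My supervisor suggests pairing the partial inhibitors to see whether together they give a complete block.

First I have to find out whether those compounds really leave any secretion to block. CD63 has other routes to the membrane, so a halfway plateau is compatible with no myeloperoxidase (MPO) release at all. For a different target, it might mean true partial release. The curves can't tell me which I have.

I'll repeat the single agents and run an MPO ELISA on the supernatants, keeping the cells for CD63 and viability staining. Toxic doses are out, since dying cells spill MPO. Every dose needs a matched unstimulated well, because reduced resting CD63 could be flattering the apparently complete inhibitors. Short drug exposures may move that baseline less than gene deletions do, and these wells will tell me.

For both assays, I'll take the response as stimulated minus matched unstimulated, and inhibition as 100 × (1 − drug response / vehicle response), averaging three or more independent runs.

Only compounds that leave real MPO release need a partner. The mismatch isn't widely established, so wherever my assays disagree I'll check elastase before dropping a pair.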